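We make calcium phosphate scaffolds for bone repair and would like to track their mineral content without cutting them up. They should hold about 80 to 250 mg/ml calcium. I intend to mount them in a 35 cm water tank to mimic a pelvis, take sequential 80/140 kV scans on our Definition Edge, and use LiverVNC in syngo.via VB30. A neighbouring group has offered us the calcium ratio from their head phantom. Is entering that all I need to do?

No. At your tank's size, the default iodine beam-hardening correction overadjusts for calcium. Expect concentrations around a fifth too low, with mineral still visible in the virtual non-calcium images.

Begin by unticking that correction. Then put 50, 100 and 300 mg/ml standards in your own tank, scan them with your protocol, and enter the slope of low-energy versus high-energy HU. It should be close to 1.57. Do both things, because a tank-derived ratio with the correction on counts size twice, while the borrowed ratio with it off gives errors of roughly 60 HU at high concentrations. Don't carry your number over to split-filter scans, where even the trend with size reverses.

This approach is proven for calcium phantom inserts on your system. To check it for your formulation, separately scan known loadings beside a mineral-free scaffold, and read that blank in the mixed image. If the virtual non-calcium values match it within your tolerance, use these settings for every batch. If they don't, hold off reporting and recheck the calibration.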